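A fly geneticist would naturally assume that a mutant's parent stock is its perfect control. Yet inbred parents can lay eggs that hatch poorly, so mothers with a harmful mutation look no worse. Only staging the embryos shows different failures. A stock's own genetics can make two totals agree while the biology differs.

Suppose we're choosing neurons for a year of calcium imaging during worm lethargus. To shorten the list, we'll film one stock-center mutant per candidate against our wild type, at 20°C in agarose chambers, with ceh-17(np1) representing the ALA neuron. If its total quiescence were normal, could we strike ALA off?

Here too, one total summarizes an entire inherited background, which can hide a real effect. Quiescence is our hatch rate, and we'd discard a relevant neuron. This time, though, the trouble lies in the mutant stock, so that is what needs repair. It carries fln-2(ot611), and this or another variant masks a deficit that outcrossing uncovers.

Keep ALA listed. Genotype fln-2 in all strains, crossing males included, and backcross until you have np1 without ot611. Record that line beside the original and wild type. Then test whether sleep bouts grow with the preceding motion bout, a relationship impaired in both mutant backgrounds.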